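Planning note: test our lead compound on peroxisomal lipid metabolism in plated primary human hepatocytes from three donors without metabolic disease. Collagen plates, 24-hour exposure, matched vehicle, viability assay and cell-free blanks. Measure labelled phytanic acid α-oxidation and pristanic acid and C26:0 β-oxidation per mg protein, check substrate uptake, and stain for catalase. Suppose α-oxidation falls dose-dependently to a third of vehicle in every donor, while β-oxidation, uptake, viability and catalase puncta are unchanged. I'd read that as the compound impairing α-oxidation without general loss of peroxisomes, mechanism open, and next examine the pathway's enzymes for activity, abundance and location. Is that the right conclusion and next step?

A compound added alongside fatty acids can change their solubility or their binding to a carrier, lowering apparent oxidation simply by reducing delivery. Unchanged uptake argues against that here, as does normal oxidation of pristanic acid, a very similar branched substrate. The solvent can affect hepatocyte metabolism, and time on collagen alters the cells' phenotype, but both are shared with the matched vehicle wells and would not produce a dose response in every donor. Cell-free blanks cover spontaneous breakdown of the label and background carried through the assay.

Exposure for 24 hours could also injure or detach cells and distort a rate expressed per milligram of protein. Yet viability is unchanged, and a distorted denominator would shift the β-oxidation rates as well. General depletion of ATP or coenzyme A is unlikely for a similar reason, since all three substrates need activation. Catalase puncta alone would show only that the organelles persist, but preserved pristanic acid and C26:0 oxidation shows that they still work. The pristanic acid result is especially useful because it tests the route that the shortened chain takes after α-oxidation.

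The compound might well act without binding a pathway enzyme. It could chelate the iron needed by phytanoyl-CoA hydroxylase, limit its 2-oxoglutarate, interfere with the lyase's thiamine pyrophosphate, or disturb import of the hydroxylase, which uses a different targeting signal from catalase. Each of these would still be a real impairment of α-oxidation, so they fall within a conclusion that leaves mechanism open. Measuring activity, abundance and location is a sensible way to begin separating them.

On those results, your reading would be justified for these cells and this exposure: α-oxidation is impaired without general loss of peroxisomes. Proceed to the enzymes as planned.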